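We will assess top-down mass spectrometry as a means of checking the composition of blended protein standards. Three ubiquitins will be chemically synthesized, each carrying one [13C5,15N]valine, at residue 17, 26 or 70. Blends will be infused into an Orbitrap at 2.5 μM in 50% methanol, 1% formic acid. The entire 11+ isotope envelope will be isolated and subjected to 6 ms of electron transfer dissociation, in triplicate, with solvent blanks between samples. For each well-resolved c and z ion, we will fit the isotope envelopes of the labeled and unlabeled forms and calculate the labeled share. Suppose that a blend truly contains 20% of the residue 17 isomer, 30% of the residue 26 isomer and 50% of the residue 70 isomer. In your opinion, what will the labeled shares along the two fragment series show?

All three isomers carry the same extra 6 Da, so isolating the whole envelope samples them equally. Each fragment's labeled share should equal the summed proportions of isomers whose label it contains.

Label position could bias cleavage, but 6 Da is only 0.07% of ubiquitin's 8.6 kDa, and carbon and nitrogen isotope effects are roughly a few percent at most, confined to nearby bonds. Even a 4% rate difference moves a 50% share by just one point, against steps of 20–50 points.

Over 6 ms, an 11+ ion undergoes very roughly one to a few electron transfers. Precursor depletion and secondary reactions affect all isomers alike, altering yields without altering shares. Envelope overlap grows with fragment size, but the largest natural envelopes are roughly 5–6 Da wide at half height, so a 6 Da shift remains fittable.

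The shares should therefore form staircases that recover the blend. The c series will read 0% through c16, 20% from c17 to c25, 50% from c26 to c69, and 100% from c70. The z series will read 0% through z6, 50% from z7 to z50, 80% from z51 to z59, and 100% from z60. Missing cleavages before prolines will not hide any plateau.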